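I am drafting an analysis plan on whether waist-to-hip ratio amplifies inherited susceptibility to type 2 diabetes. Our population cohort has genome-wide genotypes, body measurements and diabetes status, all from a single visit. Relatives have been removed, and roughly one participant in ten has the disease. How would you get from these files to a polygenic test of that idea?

Use genetically predicted waist-to-hip ratio (WHR) in the final interaction term. Diabetes could plausibly change how genes affect body shape. If so, a product built from measured WHR carries diabetes status and can look significant in the wrong direction, even with robust errors or a second cohort.

1. Standardize the traits and reserve 20% of participants for testing.
2. In the other 80%, fit diabetes ~ G + WHR + G×WHR and WHR ~ G for every variant G, with covariates.
3. In the reserved group, turn the three sets of genetic weights into standardized scores, S_add, S_int and S_WHR. Verify that S_WHR predicts WHR, because the approach is unsuitable otherwise.
4. Test the product in diabetes ~ S_add + WHR + S_int + S_int×S_WHR + covariates.
5. Repeat steps 2–4 with the roles reversed, and adjust for both tests.

Expect low power for a binary outcome at your prevalence, even with tens of thousands of people, so a null result will say little. The approach rests mainly on simulations. Check it by simulating null and one-way interactions on your genotypes, with and without exposure-dependent residual variance.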